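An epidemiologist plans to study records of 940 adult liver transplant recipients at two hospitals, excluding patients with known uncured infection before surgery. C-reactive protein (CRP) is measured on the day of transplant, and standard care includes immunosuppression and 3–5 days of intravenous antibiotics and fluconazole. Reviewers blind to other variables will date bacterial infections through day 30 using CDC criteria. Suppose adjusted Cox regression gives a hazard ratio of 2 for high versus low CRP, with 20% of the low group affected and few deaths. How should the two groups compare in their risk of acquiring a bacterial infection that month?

Imagine we reach the wrong conclusion even though the exclusions, blinding and adjustment all worked. The step they cannot see is the gap between an infection starting and being recognised. A patient could arrive with a silent infection, have high CRP because of it, and meet CDC criteria a few days later. We would then count an old infection as newly acquired.

How much of that would we need? With proportional hazards, 80% remaining free of infection in the low group implies 0.8 squared, or 64%, in the high group. That gives risks of 20% and 36%. To produce the whole gap, roughly one in five high-CRP patients would need a hidden infection that later surfaced, with the others facing the ordinary 20% risk.

That is a lot in this setting. Transplant candidates are assessed closely for infection, and known uncured cases are excluded. The diseased liver is removed, and everyone receives several days of intravenous antibiotics, which should clear some minor occult infections. Meanwhile, major surgery, biliary reconstruction, lines, ventilation and immunosuppression provide abundant opportunities for new ones. A few resistant or deep infections could slip through and inflate the estimate, but they are unlikely to explain most of it. Since events are dated, we can check that the association persists after the first few days.

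We might also worry that deaths remove patients before they can become infected, distorting our conversion from hazard to risk. With few deaths, that correction is small.

We should therefore expect about 36% of otherwise comparable high-CRP patients to acquire a bacterial infection by day 30, against 20% of low-CRP patients. That is about 1.8 times the risk, or 16 additional infected patients per 100. It makes CRP a marker of higher risk without implying that CRP causes infection.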